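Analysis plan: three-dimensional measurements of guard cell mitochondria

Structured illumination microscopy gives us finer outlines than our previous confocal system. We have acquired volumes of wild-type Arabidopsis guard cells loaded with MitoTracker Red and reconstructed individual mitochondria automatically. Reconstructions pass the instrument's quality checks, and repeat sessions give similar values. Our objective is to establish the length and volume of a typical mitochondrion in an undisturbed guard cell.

Better resolution cannot undo a change caused by labeling. MitoTracker Red can make Arabidopsis mitochondria appear enlarged and elongated, and any real elongation would be faithfully reconstructed in every session.

The primary dataset will therefore come from unstained guard cells stably expressing matrix GFP, with light history held constant. An outer membrane line will provide a check on the reporter.

Little is known about the magnitude of the dye effect, so a secondary experiment will estimate it on this instrument. GFP seedlings will undergo staining or a dye-free imitation with equal solvent, soaking, washes and mounted time. Both groups will pass through one GFP reconstruction and segmentation pipeline. Using group means of seedling medians, we will compute 100 × (stained / mock − 1) for length and volume, bootstrapping by seedling. We will also compare dye and GFP surfaces, which can expose labeling or imaging artifacts but cannot exclude physical elongation.

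Staining will be accepted only if the intervals exclude consequential differences. Otherwise, we will retest with briefer, weaker loading and describe the current reconstructions as possible overestimates.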